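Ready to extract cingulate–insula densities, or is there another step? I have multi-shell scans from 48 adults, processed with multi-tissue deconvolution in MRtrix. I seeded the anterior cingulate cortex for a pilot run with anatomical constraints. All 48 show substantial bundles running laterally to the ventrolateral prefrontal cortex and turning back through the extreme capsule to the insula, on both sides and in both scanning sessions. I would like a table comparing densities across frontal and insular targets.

You can go ahead with your existing fiber orientation distributions.

These connections cause trouble when the cingulum, forceps minor and anterior thalamic radiation overwhelm the sideways orientations, leaving few or no streamlines on the lateral routes. That is when you would consider dividing each direction's amplitude by its across-subject standard deviation in the crossing region. Your bundles appear in everyone, in both sessions, along the course expected from macaque tracing. Your tracking is already getting through, so skip the reweighting.

Here is how I would produce the table.

1. Fix your target definitions before looking at the numbers. Use one parcellation throughout, and check its alignment with each person's diffusion images.
2. Check the tissue segmentation, particularly around the extreme capsule. That passage is narrow, and probabilistic streamlines can stop early in neighboring gray matter.
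3. Run probabilistic tracking with `tckgen`, using `-act` and your cingulate seed. Keep the number of seeds, step size, angle, cutoff and length limits identical across scans.
4. Assign endpoints to parcels with `tck2connectome`, using the same assignment rule everywhere.
5. For each hemisphere, divide the count reaching each target by the total number of accepted streamlines from that seed. Save the raw counts and target sizes too, because larger targets tend to collect more streamlines.
6. View the selected bundles and remove anatomically implausible routes using the same exclusion masks for everyone, then update the counts. A deterministic run makes the trajectories easier to inspect.
7. Calculate agreement between sessions for each target, for example with an intraclass correlation. Then average the sessions within each person and tabulate the group median and spread.

In your write-up, describe the values as relative streamline densities. They depend on path length and geometry as well as anatomy, so be cautious about small differences between targets.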